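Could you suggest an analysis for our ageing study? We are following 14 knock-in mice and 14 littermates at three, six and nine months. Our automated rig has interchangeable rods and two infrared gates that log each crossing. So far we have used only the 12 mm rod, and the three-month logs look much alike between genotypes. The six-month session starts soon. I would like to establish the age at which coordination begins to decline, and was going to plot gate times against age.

Add a side camera before that session. A mildly impaired mouse can sometimes haul itself along on its belly about as fast as a littermate walks, and your gates would log the two alike. You could date the onset too late.

1. Pilot 12, 10, 8 and 6 mm rods with controls to confirm that they run from easy to difficult. A difference may emerge only on the middle rods or only on the thinnest.

2. At each age, train for two days, then film three trials per rod, widest first, with belly and hindlimbs in view.

3. Before opening the gate logs, label every trial blind to genotype, using rules fixed in advance. A walk has the belly clear and paws stepping on top. A crawl involves belly dragging or clasping the sides. A fall, jump or slip needing rescue is a failure.

4. Calculate each mouse's walking success as walked trials divided by all attempts, including failures that never triggered the second gate.

5. At each age and diameter, compare how many mice per genotype walked most trials using Fisher's exact test. Four diameters give a threshold of 0.05/4 = 0.0125, before any allowance for testing several ages.

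6. Report times and hindlimb slips over the central 70 cm by crossing style. Keeping only walks could remove your worst affected mice.

7. Check whether body weight or hanging wire weakness explains any crawling, then seek confirmation in step patterns on a horizontal ladder.

Evidence for this masking comes from one line, and labs report mixed results, with some crawling lines also being slower. Check yours by comparing crawled and walked times on the same rod. For the three-month session, you can say only that speed did not detectably differ at 12 mm.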